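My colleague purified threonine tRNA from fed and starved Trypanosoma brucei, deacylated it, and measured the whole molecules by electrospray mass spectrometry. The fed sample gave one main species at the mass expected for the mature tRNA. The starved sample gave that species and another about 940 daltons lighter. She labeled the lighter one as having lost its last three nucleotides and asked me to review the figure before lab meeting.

The usual approach calls the smaller-looking species trimmed, and its flaw is that apparent size on a gel can mislead. On 8% polyacrylamide with 7 M urea, this tRNA runs above its intact form after losing its CCA tail, so close bands need a 3′ end test.

She measured mass, however, which does not depend on folding or gel mobility. The lighter species really is smaller, and about 940 daltons matches loss of the tail. Her ordinary reading is right, and she can present the figure as labeled.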